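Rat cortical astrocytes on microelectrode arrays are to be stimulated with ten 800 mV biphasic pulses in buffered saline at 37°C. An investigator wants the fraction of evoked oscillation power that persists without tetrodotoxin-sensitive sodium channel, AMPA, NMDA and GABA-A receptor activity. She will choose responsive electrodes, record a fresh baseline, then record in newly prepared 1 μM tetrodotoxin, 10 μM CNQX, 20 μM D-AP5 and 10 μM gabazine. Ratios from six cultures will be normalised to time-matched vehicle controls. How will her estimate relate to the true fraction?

Tetrodotoxin blocks sensitive sodium channels at nanomolar concentrations, so 1 μM is roughly a hundredfold excess. CNQX, D-AP5 and gabazine compete with transmitters at AMPA, NMDA and GABA-A receptors, and all are at ordinary blocking concentrations. An ineffective mixture would push the surviving fraction towards one, but that would require a gross preparation error or poor access. Neither is likely with fresh solutions bathing a thin culture in saline. The new baseline avoids inflation from selecting responsive electrodes, and the vehicle controls correct for rundown and solution exchange.

Her estimate should therefore be close to the true fraction, within the scatter among six cultures. A ratio near one would mean that these targets contribute little to the recorded power.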